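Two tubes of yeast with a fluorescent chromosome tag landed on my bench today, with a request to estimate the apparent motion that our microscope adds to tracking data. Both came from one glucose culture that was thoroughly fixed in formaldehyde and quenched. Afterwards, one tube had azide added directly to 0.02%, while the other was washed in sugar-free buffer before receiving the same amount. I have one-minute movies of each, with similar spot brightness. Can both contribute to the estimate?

The different handling would matter in living, glucose-grown cells. There, direct azide addition slows particles much more than the same dose given after a sugar-free wash, possibly because the cytosol becomes more acidic. I would have to treat those as two conditions.

These cells were fixed before either tube saw azide. They have no respiration to inhibit and no regulated cytosolic pH to lose, and their chromatin is crosslinked. Azide is just a preservative here, so I can use both tubes in the normal way.

I will track the spots with the settings we use for live samples and plot ensemble mean square displacement against lag. For stationary spots tracked in two dimensions, the curve should be nearly flat at 4σ², where σ is the localization error per axis. Dividing the plateau by four and taking the square root gives σ. An upward trend would send me looking for stage drift or poorly attached cells. After the routine check that the movies agree, I will pool them and report the noise floor.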